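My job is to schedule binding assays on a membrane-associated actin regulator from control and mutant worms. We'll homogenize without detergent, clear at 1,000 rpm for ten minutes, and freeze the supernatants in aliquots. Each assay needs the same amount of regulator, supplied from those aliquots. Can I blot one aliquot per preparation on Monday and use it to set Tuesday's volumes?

I'll be measuring after some material has been thrown away. If the discarded share varies between groups, what survives no longer reports what each began with. That could well happen here: even such light clearing can pellet a membrane-associated protein so differently between genotypes that an unchanged total looks halved.

But the error arises only when a supernatant is taken to represent the animal. I need to know how much regulator is in the liquid I'll pipette, and that is exactly the liquid I'm blotting. Whatever sedimented is missing from both blot and assay.

The schedule stands. On Monday I'll blot equal volumes within the linear range. If one extract gives half the signal, I'll use twice as much on Tuesday and bring all reactions to the same volume with buffer.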